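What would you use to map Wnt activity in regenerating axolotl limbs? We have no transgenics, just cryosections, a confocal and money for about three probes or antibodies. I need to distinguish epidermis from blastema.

I'd use HCR fluorescent in situ hybridisation, which works well on axolotl cryosections and lets you image three transcripts together. Order probes against the axolotl sequences, each with a different amplifier:

1. Axin2 is your readout, as a direct target of canonical Wnt signalling. It is often scarce, so use 30 or more probe pairs and the far-red channel, where autofluorescence is lowest.
2. Prrx1 marks the connective tissue cells that form most of the blastema.
3. Tp63 marks basal epidermis, defining the boundary. If DAPI already shows this clearly, buy a second Wnt target such as Lef1 instead.

Start with 12 to 16 µm longitudinal sections of mid-bud blastemas fixed overnight in 4% PFA at 4°C. Include an uninjured limb and a no-probe section, since blood cells and skin glands can fluoresce. Measure Axin2 separately in each compartment at identical confocal settings, using at least three animals. If possible, confirm that it falls in each stained compartment after treatment with a Wnt inhibitor such as C59. A target can respond well in one tissue and weakly in another, so if only one compartment stains, try a second target before calling the other inactive.

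Oligo pools reduce probe costs, but remember to budget for hairpins. If those are too expensive, use a chromogenic Axin2 in situ and identify the epidermis by morphology. Beta-catenin staining is my last choice, because bright epidermal junctions obscure the nuclear signal.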